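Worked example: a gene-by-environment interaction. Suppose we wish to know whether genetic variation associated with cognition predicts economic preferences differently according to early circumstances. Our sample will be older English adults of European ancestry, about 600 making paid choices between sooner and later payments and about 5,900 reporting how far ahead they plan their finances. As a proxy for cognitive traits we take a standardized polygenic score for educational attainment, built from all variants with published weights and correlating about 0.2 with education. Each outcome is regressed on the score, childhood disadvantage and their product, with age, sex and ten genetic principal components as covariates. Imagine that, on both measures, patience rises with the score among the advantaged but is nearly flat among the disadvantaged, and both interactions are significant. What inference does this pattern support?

The score sums alleles associated with schooling, so it reflects cognitive ability along with personality and family background. Could personality alone produce the pattern? Neuroticism and openness overlap only modestly with educational genetics, so they would need strong effects on patience, confined to advantaged people, to explain it. That is unlikely, although the broader noncognitive component is substantial. This limits claims about mechanism, but the score still measures variation associated with cognition, as the question requires.

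The outcomes record choices and reported horizons, which respond to available money as well as patience. If the underlying slope were identical in both groups, a flat line could still appear if disadvantaged respondents clustered at the most impatient option. Erasing the slope would require heavy clustering on two quite different instruments. Their agreement makes a scale artefact less likely, and the response distributions would reveal it. Financial constraint could affect both, but may itself be a route through which early disadvantage acts.

Without such compression or a real difference, the expected result is roughly parallel lines. The score's weak correlation with education would tend to obscure an interaction rather than create one.

The pattern therefore supports a gene-by-environment interaction in the predictive sense: education-linked genetic variation, which overlaps substantially with cognition, predicts greater patience among these adults after advantaged childhoods, and little after disadvantaged ones. It is consistent with disadvantage constraining that association, without establishing that cognition is the mediator or childhood circumstances the cause.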